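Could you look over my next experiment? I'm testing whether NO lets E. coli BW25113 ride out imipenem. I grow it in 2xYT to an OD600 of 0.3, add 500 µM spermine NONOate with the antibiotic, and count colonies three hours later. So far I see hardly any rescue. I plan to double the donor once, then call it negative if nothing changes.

The 2xYT is what catches my eye. Such rich broth probably lets cells maintain proton motive force despite NO, leaving them vulnerable to imipenem. Stay at 500 µM and compare it with cultures grown and challenged in minimal medium with 0.4% glucose, matching density and shaking.

Run a sublethal uncoupler control in each, starting near 50 µM CCCP, to establish that rescue is detectable. At 15 minutes of NO, compare membrane potential using 1 µM DiSC3(5), which brightens with depolarization. If only CCCP rescues in both media, then revisit dose, donor decay and detoxification.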